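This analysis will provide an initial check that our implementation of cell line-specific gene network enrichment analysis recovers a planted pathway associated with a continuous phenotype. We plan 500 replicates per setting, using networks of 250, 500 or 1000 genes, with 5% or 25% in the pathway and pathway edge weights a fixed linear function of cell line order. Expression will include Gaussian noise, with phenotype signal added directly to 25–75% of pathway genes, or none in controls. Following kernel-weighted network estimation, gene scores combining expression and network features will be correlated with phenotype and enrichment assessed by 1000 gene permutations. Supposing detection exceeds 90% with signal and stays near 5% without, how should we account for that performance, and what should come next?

We will read this as a passed initial check: the implementation recovers a planted pathway at about the nominal false-positive rate. Next should come weaker signals and comparison with expression-only scoring to measure what the networks add, followed by real data.

The linear edge trends suit kernel smoothing, but they are unlikely to explain the result. Controls share those trends and stay near 5%, and the phenotype signal enters expression directly, so it would remain in irregular networks. Detection is best explained by many pathway genes tracking phenotype together. Favourable conditions are appropriate for checking an implementation, and 500 replicates give standard errors of roughly one percentage point on both rates.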